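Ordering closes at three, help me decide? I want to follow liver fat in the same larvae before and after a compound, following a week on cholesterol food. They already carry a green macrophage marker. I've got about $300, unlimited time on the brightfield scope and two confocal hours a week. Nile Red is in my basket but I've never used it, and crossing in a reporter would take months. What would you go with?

I'd skip Nile Red and use brightfield. Nile Red in fat droplets emits yellow-green light that overlaps your macrophage marker, and two confocal hours won't cover many larvae.

Fatty livers look darker in transmitted light. Fast larvae for about 48 hours before each session, refeeding in between, because cholesterol-fed livers darken less consistently after shorter fasts. Image left side up with fixed lighting and exposure, and measure liver intensity relative to adjacent muscle. House them singly, and include equally fasted vehicle and normal diet controls. Pilot the schedule, checking that normal diet livers stay clear, since repeated fasting may itself cause steatosis.

Spend the money on 24-well plates and Oil Red O to validate the endpoint, since darkness is an indirect measure. Save the confocal for macrophages.

If you have cholesterol-fed larvae now, compare a few with controls before three, but clear livers before fasting don't mean failure. If they still look alike after fasting, order a far-red dye such as LipidTOX Deep Red, budget permitting, and pilot its uptake in live larvae.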